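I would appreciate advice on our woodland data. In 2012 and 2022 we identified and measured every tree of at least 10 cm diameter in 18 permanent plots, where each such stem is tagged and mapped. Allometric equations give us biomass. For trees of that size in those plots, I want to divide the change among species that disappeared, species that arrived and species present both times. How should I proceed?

Partition the two inventories directly, using all the trees. For each plot, loss is minus the 2012 biomass of species absent in 2022. Gain is the 2022 biomass of species absent in 2012. The persisting component is the summed change in species recorded both times. Check that the three add up to the plot's total change, then summarize them across plots.

A baseline for chance turnover matters when each visit catches only some of the individuals present, as with insect samples. Scarce species then seem to vanish or arrive by luck, and randomly halving each sample can show how much. You recorded every qualifying tree, however, so that source of turnover is absent. Halving your inventories would only create absences that you know are false.

Use the tags to resolve changed identifications and overlooked stems, and apply the same allometric equations to both dates. Describe losses and gains as applying to trees of at least 10 cm within the plots, since a species that has left that class may survive as saplings.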